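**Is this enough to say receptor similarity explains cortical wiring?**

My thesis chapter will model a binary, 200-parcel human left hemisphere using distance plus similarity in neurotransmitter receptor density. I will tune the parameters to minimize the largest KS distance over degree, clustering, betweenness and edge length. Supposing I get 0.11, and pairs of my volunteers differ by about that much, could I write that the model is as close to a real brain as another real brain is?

Your comparison with volunteers uses only distributions, so it never asks whether the same parcels are connected. Models of human cortex can reach the between-person range on that score while putting hubs elsewhere and missing over 90% of long connections within a hemisphere.

Keep the volunteer benchmark and extend it. Grow 100 binary networks on your 200 parcels with the observed edge count. Compute max(KS), Jaccard edge overlap and the Spearman correlation of parcel degrees against your data, then compute those three between volunteers at matching parcellation and density. Also tabulate the proportion of true edges found and of generated edges that are wrong, below 30 mm, at 30–90 mm and above 90 mm.

Before crediting receptors, run the same analysis on a distance-only fit and on fits to 20 random maps smoothed through five rounds of neighbor averaging. Smooth noise can earn as good a score as real biology.

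Expect placement to look worse than 0.11 suggests. Write "matches the distributions of four network properties," and use your stronger sentence only once overlap and degree correlation also approach your volunteers' values.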